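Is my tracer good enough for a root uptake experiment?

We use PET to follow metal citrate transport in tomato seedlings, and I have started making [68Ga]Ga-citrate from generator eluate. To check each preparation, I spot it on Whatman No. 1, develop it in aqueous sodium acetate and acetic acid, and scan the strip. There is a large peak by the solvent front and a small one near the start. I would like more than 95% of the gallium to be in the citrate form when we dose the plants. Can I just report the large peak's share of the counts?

Best answer: That share may be too high, so change the paper to iTLC-SG, which is glass fibre impregnated with silica gel. On paper in aqueous acetate, free gallium can divide between Rf 0.2 and 0.95. The fast portion, probably an acetate complex, lands under your citrate peak, where no integration window can exclude it. If half the free gallium travelled, a 92% pure preparation would read 96%. The real fraction is not established, and scanning only your product cannot expose the error.

Here is the replacement procedure.

1. Dissolve 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water.
2. Spot a few microlitres of generator eluate on one iTLC-SG strip and product on another. Develop both over 8–10 cm.
3. Confirm that the eluate gives one peak near Rf 0.1 and nothing where the product runs, near 0.9. Results vary between laboratories, so this check on your own materials is essential.
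4. Run your preparations identically and divide each scan at the baseline between the control peaks, around Rf 0.5.
5. Correct for background and decay, then calculate purity (%) = 100 × product counts / total strip counts.
6. Develop another iTLC-SG strip in acid-citrate-dextrose solution A, and calculate colloid (%) = 100 × origin counts / total strip counts. Free gallium joins the product at the front here, so this strip cannot measure it. Colloid should already count as an impurity on the acetate strip, so do not deduct it again.

If you test recovery by adding eluate to product, spare citrate may bind the added gallium. Low recovery therefore need not mean poor separation.

Should the acetate controls fail, try iTLC-SG in methanol/acetic acid (9:1), which leaves free gallium at the origin and takes the citrate to the front. Repeat the controls before dosing any seedlings.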